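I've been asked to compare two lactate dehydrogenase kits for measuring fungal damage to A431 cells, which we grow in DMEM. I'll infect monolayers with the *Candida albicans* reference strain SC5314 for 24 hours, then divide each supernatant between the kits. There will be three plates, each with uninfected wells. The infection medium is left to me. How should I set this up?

Well-to-well variation is the obvious concern, but both kits will receive the very same supernatants.

What gives me more thought is carrying the host cells' medium over to another organism. A default can make candidates look inactive when it suits them badly, as when pre-incubation on ice lets an antibody block a human protein but not its mouse counterpart. In this assay, most clinical vaginal isolates filament poorly in serum-free DMEM and need RPMI-1640 to reveal their damage.

That error requires a strain that the medium holds back, though. My only strain is the unusually filamentous reference, which causes reproducible damage in DMEM, and I'm drawing no conclusions about isolates.

I'll therefore stay with DMEM, using it serum-free and phenol red-free for the infection. After 24 hours I'll spin the plates gently, split the supernatants, and compare how cleanly each kit separates infected from uninfected wells.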